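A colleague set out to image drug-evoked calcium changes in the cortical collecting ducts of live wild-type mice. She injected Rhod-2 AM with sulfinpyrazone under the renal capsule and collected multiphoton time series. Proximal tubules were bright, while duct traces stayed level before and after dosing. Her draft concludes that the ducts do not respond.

These ducts probably contain almost no dye. Subcapsular delivery barely labels them, even with sulfinpyrazone, however bright the proximal tubules become. Repeat using micropuncture, slowly infusing about 100–200 µM Rhod-2 AM as a starting dose into distal tubules or adjacent interstitium. After 30 minutes, confirm that duct cytoplasm outshines uninjected regions and that flow continues. Loaded cells may flash roughly threefold without any drug, so record a baseline as long as the response window and compare against vehicle. Call a cell unresponsive only if it then responds to local ATP.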